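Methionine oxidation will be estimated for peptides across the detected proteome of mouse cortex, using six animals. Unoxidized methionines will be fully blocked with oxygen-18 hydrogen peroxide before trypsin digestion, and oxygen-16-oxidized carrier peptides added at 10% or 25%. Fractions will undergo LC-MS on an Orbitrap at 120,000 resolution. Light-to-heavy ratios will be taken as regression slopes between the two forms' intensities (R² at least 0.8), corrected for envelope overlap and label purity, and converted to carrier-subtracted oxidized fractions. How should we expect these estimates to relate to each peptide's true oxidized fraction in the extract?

Methionines already oxidized in the extract carry oxygen-16, while blocking converts the rest to the oxygen-18 sulfoxide. The two forms differ by 2 Da but are chemically equivalent, so they digest, fractionate, elute and ionize together, and losses cancel in their ratio. After correction for envelope overlap and label purity, the light share, L, represents the original oxidation plus the carrier. For a carrier share c, the original fraction is (L − c)/(1 − c). A peptide that was 4% oxidized should therefore read 13.6% light with 10% carrier and 28% with 25% carrier.

One consideration is whether faint peptides will give systematically different ratios, since an Orbitrap can under-record peaks near its noise threshold. For that to distort the results substantially, the light form would have to sit near the threshold in the scans that determine the ratio. Here, the carrier keeps it at no less than about a ninth or a third of the heavy form, even with no original oxidation. The regression slope is governed mainly by the strongest signals, and the R² requirement removes most noise-dominated pairs. As a rough guide, a residual 5% error in the ratio would move that 4% estimate by only 0.7 percentage points at the lower carrier level and 1.3 at the higher. Signal strength should thus mainly affect precision and which peptides are retained.

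We will read the estimates as tracking the true oxidized fractions of the retained peptides in the extract, with uncertainty of roughly one to a few percentage points per measurement. Peptides with almost no oxidation will scatter around zero, and slightly negative values will be kept when averaging across the six animals. Substantially oxidized peptides should stand out clearly and at about their true level.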